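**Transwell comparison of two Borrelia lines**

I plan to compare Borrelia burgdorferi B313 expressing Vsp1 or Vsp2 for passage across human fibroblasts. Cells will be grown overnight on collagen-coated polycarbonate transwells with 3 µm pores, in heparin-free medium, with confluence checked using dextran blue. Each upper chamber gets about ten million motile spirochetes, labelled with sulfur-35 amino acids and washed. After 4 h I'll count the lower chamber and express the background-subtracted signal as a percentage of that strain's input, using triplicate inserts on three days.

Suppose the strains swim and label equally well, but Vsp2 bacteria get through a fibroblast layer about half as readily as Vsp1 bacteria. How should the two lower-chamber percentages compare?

Your bacteria have to cross both the fibroblasts and the coated membrane, so it is worth asking how much the membrane contributes. If it retained both strains equally, it would lower both percentages and leave their ratio about the same. To erase your twofold difference, it would have to pass Vsp1 bacteria only half as well as Vsp2 bacteria, while a similar bias in the other direction would make the difference fourfold.

I see little reason to expect a bias that large. The spirochetes are long but only about 0.3 µm wide, so motile cells readily enter 3 µm pores, and an ordinary collagen coating is a thin film. Both lines share the same background and swim equally well. Vsp proteins can differ in glycosaminoglycan binding, but those ligands are supplied mainly by the fibroblasts and their matrix, so that retention is part of what you want to measure. Cell-free coated inserts would help you attribute the difference to the cells, but the membrane is unlikely to change the prediction.

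The other consideration is signal that arrives without a bacterium crossing the cells, either as soluble sulfur-35 or through gaps. This would pull the ratio towards one. For example, true values of 4% and 2% would become 5% and 3% if another 1% leaked through. However, washing removes most unincorporated label, healthy spirochetes should retain most incorporated label over four hours, and your dextran check screens for gross gaps. I would expect slight compression at most, unless passage is extremely low.

The Vsp2 lower-chamber percentage should therefore be about half the Vsp1 percentage. The absolute values cannot be predicted from these details, but if Vsp1 gives 4% of its input, expect roughly 2% for Vsp2.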